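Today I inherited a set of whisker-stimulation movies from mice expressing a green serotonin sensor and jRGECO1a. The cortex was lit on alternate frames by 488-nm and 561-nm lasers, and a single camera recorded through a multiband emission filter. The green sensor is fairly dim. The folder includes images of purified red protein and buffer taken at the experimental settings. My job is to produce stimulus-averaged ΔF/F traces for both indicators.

A rushed average would report some calcium as serotonin. Blue light excites jRGECO1a directly, and even a few percent of its fluorescence could matter beside a dim green sensor. I need to subtract that contribution, using the red frames as the reference.

Can I trust those frames? They become suspect when a phosphor-converted 565-nm LED sends its extra 425-nm light through the excitation filter and lights up the green sensor. These movies used a 561-nm laser, which has no such violet peak. I have no reason to add a longpass or record again, so the usual correction applies.

I will subtract the buffer values from the red-protein images and take C as the slope of 488-nm against 561-nm fluorescence. Then I will compute F488 − C × F561, convert both channels to ΔF/F and average around each stimulus. I will also try neighboring values of C, watching for a negative zero-lag dip in the cross-correlation that would suggest I removed too much. Some positive correlation may be biological, so I will not force it away.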